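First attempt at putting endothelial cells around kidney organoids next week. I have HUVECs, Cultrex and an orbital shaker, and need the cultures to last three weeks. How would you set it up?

I'd attach the HUVECs first, then embed in nearly undiluted Cultrex, because dilute drops tend to break up on a shaker. These are reasonable starting conditions:

1. Thaw Cultrex overnight on ice in the fridge. Use HUVECs at passage 5 or below, ideally fluorescently labelled, and organoids that have finished induction and are forming renal vesicles.
2. Combine each organoid with about 20,000 HUVECs overnight in a low-attachment U-bottom well.
3. Transfer to dimpled Parafilm, remove excess medium, and add 25 µL of cold Cultrex, keeping it above 80% final. Set for 30 to 45 minutes at 37°C.
4. Rinse into low-attachment six-well plates, with about six drops in 3 mL. Try 1:1 kidney medium and EGM-2 with 25 to 50 ng/mL VEGF.
5. Leave static for three days, then shake at about 70 to 85 rpm, feeding every two days.

Include organoids without HUVECs in both mixed and normal medium, since the mix may affect nephrons. Stain weekly for CD31, nephrin and LTL. Kidney organoids make their own endothelium, so only a label will reliably identify your HUVECs.

If your organoids normally grow on Transwells, keep them there and add the cells in a thin gel overlay. Fibrin with supporting fibroblasts is better if networks regress early.

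This week, shake a few organoid-free drops to check that they hold together.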